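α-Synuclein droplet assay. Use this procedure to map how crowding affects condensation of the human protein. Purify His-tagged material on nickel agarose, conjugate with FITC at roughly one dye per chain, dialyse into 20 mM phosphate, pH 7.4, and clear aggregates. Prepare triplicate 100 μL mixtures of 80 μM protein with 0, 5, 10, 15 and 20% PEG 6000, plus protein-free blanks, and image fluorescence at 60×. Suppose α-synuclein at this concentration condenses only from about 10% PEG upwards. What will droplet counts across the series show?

The main thing I'd weigh is the label, since you are imaging protein with about one dye per chain. FITC replaces a positive amine with an anionic aromatic group, adding roughly two or three negative charges to an already acidic protein. Extra repulsion could hinder condensation, while aromatic contacts could favour it. Either could alter counts near the boundary, but changing the overall pattern would mean halving the PEG requirement or pushing it beyond 15%. A smaller shift seems likelier, and your coarse steps would absorb much of it. An unlabelled series viewed by DIC would settle this if you need a precise threshold.

Fluorescent aggregates could also be counted as droplets. However, you clear them beforehand, and the 0% sample will reveal any that remain, so they should contribute little in freshly imaged mixtures.

Expect essentially no droplets in the blanks or at 0 and 5% PEG, where the protein will fluoresce diffusely. Droplets should appear at around 10%, the point most sensitive to labelling, and be more plentiful at 15 and 20%. Counts may level off at the top as droplets fuse, even while the amount of condensed protein rises.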